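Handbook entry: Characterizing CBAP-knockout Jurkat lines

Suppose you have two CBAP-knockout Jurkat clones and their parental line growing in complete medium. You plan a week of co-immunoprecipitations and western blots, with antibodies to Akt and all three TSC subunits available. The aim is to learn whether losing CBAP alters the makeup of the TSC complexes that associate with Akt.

A quick TSC2 pulldown would wrongly suggest that nothing changes. In Jurkat cells, CBAP knockout raises Akt-bound TSC1, yet TSC1, TSC2 and TBC1D7 pulldowns all miss it.

1. Lyse in 1% Triton X-100 with 1% deoxycholate, which preserves the interaction.
2. Pull down with pan-Akt, because that selects the complexes you care about. Include IgG to reveal background.
3. Blot for Akt, TSC2 and TSC1, so you can separate binding from makeup.
4. Compare TSC1/TSC2 between lines. If it shifts while TSC2/Akt holds steady, report altered composition of the Akt-bound pool.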